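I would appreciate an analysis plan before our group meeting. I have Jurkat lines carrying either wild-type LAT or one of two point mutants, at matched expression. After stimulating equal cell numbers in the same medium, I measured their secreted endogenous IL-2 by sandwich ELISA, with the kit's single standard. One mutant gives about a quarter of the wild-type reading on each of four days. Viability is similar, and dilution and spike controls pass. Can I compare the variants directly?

Your mutations are in LAT, while the antibodies measure IL-2, which is the same protein in every line. Separate standards matter when the captured protein itself varies, since related forms can give different sandwich signals despite similar binding to each antibody alone. That does not apply here.

Fit the kit standard with a four-parameter logistic curve, read all in-range samples from it, and correct for dilution. Compare log concentrations between lines, treating day as a block. You can report that this mutant line secretes about a quarter as much IL-2.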